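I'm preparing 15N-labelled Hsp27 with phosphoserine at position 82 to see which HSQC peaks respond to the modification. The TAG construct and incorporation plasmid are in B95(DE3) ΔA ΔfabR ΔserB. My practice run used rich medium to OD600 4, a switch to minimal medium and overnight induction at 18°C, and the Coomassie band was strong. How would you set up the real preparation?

Change the culture scheme. Your strain lacks RF1, so amber misreading can leave that strong band up to 90% unphosphorylated after dense growth. Instead, inoculate complete labelled medium, such as Celtone complete, with a hundredth volume of non-inducing starter. Grow at 37°C, induce at OD600 0.6–0.8 with 1 mM IPTG, and remain at 37°C, solubility permitting. Roughly 80–90% phosphorylation is plausible but unproven for your site, so screen 25, 30 and 37°C unlabelled first. Choose by the shifted share of protein on Phos-tag, then verify the labelled material by Phos-tag and mass spectrometry.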